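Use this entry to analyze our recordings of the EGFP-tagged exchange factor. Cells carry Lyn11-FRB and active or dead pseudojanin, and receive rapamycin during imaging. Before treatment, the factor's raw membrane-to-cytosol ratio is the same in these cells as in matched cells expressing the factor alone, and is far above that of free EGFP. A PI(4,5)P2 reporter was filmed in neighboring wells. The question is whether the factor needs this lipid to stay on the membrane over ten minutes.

Normalized traces can mislead when the anchor has already lowered membrane localization, since both enzyme groups share that loss. Here, localization is equally strong with and without the anchor, so use the standard analysis.

1. Confirm that rapamycin releases the reporter with active enzyme only. This establishes that depletion worked.

2. Calculate L = 100 × M/(M + C) for each frame, where M and C are mean membrane and cytosolic intensities. Using a ratio limits the influence of overall brightness.

3. Express each trace as a percentage of its pre-rapamycin mean. This is safe because there is no baseline loss to hide.

4. Mark 100 × L(EGFP)/L(baseline) on the plot. Fully released protein will settle there, because soluble fluorescence also contributes at the cell edge.

5. Compare active with dead enzyme at ten minutes across independent transfections. This accounts for drug addition and imaging.

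6. Report a drop specific to active enzyme as evidence of lipid-dependent retention, and matching traces as no detectable requirement. Limit either statement to the minutes observed, since that is what the assay tests.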